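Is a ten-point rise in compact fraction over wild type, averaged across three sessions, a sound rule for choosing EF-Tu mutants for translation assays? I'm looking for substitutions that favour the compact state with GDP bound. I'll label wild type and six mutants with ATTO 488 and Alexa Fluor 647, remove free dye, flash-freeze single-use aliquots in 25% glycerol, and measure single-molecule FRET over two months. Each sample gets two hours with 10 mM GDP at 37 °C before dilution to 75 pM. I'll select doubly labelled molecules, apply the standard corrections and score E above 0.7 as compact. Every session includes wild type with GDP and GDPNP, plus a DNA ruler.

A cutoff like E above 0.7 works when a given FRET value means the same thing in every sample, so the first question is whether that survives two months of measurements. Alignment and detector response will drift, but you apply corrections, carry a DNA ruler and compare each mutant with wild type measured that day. That covers the instrument, but it assumes that each tube of protein is as good as the next. Single-use aliquots seem to ensure this, and I could not argue otherwise from the design. It is only by experiment that a problem with labelled EF-Tu has been found: one freeze and thaw, even with flash-freezing in 25% glycerol, can produce molecules at E around 0.9–1. Some aliquots show it and others don't. Why it happens is unknown, and the evidence is too thin to say how often.

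All those molecules would fall above your cutoff, so an affected mutant sample could look like just the substitution you want. The DNA ruler would read normally, and the wild type comes from a different tube. What would reveal it is the same protein measured with GDP before and after freezing, looking for growth above 0.9.

I would not choose mutants on the frozen measurements alone. Use them to draw up a shortlist, then label each candidate and wild type afresh, keep them on ice in the dark, and measure promptly without freezing. Advance only those that still show the ten-point rise across three measurements.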